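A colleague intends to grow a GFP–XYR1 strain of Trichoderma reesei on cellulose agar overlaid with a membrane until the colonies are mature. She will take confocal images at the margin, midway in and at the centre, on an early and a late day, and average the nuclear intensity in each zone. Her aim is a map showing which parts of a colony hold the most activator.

The sampling is sensible, but the map needs evidence that the glowing protein is whole. In sophorose-induced germlings of this fungus, GFP-sized pieces build up in non-denaturing extracts as the full-length fusion declines, while nuclei reportedly shine strongly. Older hyphae on cellulose may or may not do the same. If zones differed in fragmentation, her brightest zone need not be the richest in XYR1.

She should harvest each zone when she images it, on both days. Half should go through her routine extraction and half straight into TCA, so that damage done in the tube is not mistaken for turnover. Both halves belong on one anti-GFP blot at 20 µg per lane, beside untagged, stable-fusion and GFP-only strains.

Mostly intact fusion throughout the TCA lanes would justify the image map, with TCA replacing her routine method if that alone yields fragments. Prominent fragments in TCA would mean comparing whole-cell XYR1 between zones by the full-length band and captioning the pictures as GFP signal. I recommend approving the plan with this blot added.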